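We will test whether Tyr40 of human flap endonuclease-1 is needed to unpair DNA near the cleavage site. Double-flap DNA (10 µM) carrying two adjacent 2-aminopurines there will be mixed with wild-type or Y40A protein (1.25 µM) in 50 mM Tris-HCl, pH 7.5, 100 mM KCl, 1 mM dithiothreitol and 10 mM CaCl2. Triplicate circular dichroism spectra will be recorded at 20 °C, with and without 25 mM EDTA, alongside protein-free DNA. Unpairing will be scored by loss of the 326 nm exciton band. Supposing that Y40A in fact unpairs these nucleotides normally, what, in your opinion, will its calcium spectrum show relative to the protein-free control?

The obvious expectation is that Y40A will behave like wild type. Calcium supports binding and unpairing without appreciable cleavage, so the two 2-aminopurines should unstack and the 326 nm band should fall well below that of protein-free DNA. Adding 25 mM EDTA would sequester the 10 mM calcium and largely restore the band.

However, the spectrum averages over all the DNA in the cuvette, so a large loss requires most of it to be bound. Could the mutant bind too weakly? FEN1 normally binds double flaps with nanomolar affinity, and even a considerable loss of affinity would matter little at micromolar concentrations. The real limit here is the amount of protein. With 1.25 µM enzyme and 10 µM DNA, one-to-one binding can occupy at most 12.5% of the substrate, however tight it is. Even if binding abolished the band in every complex, roughly 88% of the signal would remain. Nor can the enzyme accumulate unpaired molecules by visiting each in turn, because the DNA is not cleaved and pairs again on release.

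A change of about a tenth in this weak band would be hard to separate from noise and baseline error, even in triplicate. Wild type would be equally limited, so the positive control would also appear to have failed.

The expected collapse of the band will therefore not occur. The Y40A calcium spectrum will look almost like the protein-free control, with at most a slight reduction at 326 nm and little change with EDTA, even though the mutant unpairs normally. Reading that as a requirement for Tyr40 would be wrong. Raise both proteins to a slight excess over DNA, such as 12.5 µM, confirm that more protein changes the spectrum no further, and establish a clear calcium-dependent loss with wild type before interpreting the mutant.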